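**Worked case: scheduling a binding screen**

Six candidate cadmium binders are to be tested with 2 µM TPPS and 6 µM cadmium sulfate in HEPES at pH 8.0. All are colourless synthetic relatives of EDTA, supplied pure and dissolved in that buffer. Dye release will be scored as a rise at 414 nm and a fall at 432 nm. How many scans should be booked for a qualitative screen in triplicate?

The count depends on whether each sample needs its own interference controls. Unknowns are being judged against a clean reference, and anything in them that suppresses the readout can turn positives into negatives. With TPPS, the recognised offender is protein, which captures released dye and shifts its band toward that of the cadmium complex. Protein samples therefore need 0.1% SDS and a check that the 414 nm peak can appear.

These candidates, however, are pure small chelators in assay buffer. They bring no protein, so released dye has essentially the same surroundings as in an EDTA control.

Use the plain buffer as planned. Six candidates, a reagent blank and an EDTA control, each in triplicate, require 24 scans from 400 to 450 nm.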